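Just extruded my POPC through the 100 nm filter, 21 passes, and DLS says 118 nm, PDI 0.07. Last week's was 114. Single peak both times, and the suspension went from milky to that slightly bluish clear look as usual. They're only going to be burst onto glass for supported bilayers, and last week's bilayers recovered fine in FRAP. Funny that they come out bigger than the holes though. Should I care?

No, 114 to 118 nm with a PDI of 0.07 is just what POPC should give through a 100 nm filter, and 4 nm between batches is ordinary variation.

Vesicles are soft, so they elongate to squeeze through the pores and round up afterwards. DLS also reports an intensity-weighted hydrodynamic diameter, which favours the larger ones because they scatter much more light.

They'll burst on clean, hydrophilic glass just as last week's did, so carry on with the same protocol. Keep the remainder in the fridge and use it within a week or so, without freezing, which would change the size distribution.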